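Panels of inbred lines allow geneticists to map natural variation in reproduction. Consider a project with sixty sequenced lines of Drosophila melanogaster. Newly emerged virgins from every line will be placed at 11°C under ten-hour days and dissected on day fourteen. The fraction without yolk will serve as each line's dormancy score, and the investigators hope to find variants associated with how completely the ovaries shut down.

A single date confounds the depth of arrest with its timing. At this temperature, yolk typically appears in around half of females within two weeks, becomes scarcest near week three, and returns in around half by weeks 6–9 with no warming. A line that looks weakly dormant on day fourteen may be deeply arrested a week later.

Each line therefore needs a curve. Dissect at weeks 0, 1, 2, 3, 4, 6 and 9, taking four or more independent groups of about ten females per date. Score the fraction with any egg chamber at stage 8 or beyond, noting degeneration and the most advanced stage. Then treat the minimum, its date and the late rebound as separate traits. Small differences deserve caution, since forty females give a 95% margin near 15 percentage points at intermediate frequencies.

Where labor permits only one endpoint, start with three weeks and call the trait yolk incidence at that age. This timing is not well established across backgrounds, so first check full curves in several lines.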